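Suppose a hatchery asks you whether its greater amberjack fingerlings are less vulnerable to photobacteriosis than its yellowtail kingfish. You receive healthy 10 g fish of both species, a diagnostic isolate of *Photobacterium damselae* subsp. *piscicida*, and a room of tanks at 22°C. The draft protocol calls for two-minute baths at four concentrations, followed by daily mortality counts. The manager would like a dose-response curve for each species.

Before thinking about curves, ask how the bacterium gets inside. In kingfish it seems to have trouble passing unbroken skin. A quick bath kills few fish, and kills them unpredictably, even at ten million CFU per milliliter. Adding bacteria is unlikely to give you a curve, but providing a uniform entry site should.

So, with ethical approval, you anesthetize each fish, nick the tail once with a scalpel for 1–2 mm, and promptly immerse it for two minutes. Pilot this at 10⁴, 10⁵, 10⁶ and 10⁷ CFU/mL, using about twenty fish per species and dose in two tanks. Include intact fish too, because the kingfish evidence is slight and amberjack may need no wound. Look for mortality rising with dose in both replicates. Euthanize moribund animals, and check kidneys by culture and PCR.

In the final comparison, treat both species alike, mark them, and balance them within tanks. Uninjured kingfish seldom acquire this infection from neighbors. For nicked fish and for amberjack, check that with nicked, sterile-bath controls in shared and separate water.

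Finally, tell the manager that these curves describe vulnerability once the skin is breached.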